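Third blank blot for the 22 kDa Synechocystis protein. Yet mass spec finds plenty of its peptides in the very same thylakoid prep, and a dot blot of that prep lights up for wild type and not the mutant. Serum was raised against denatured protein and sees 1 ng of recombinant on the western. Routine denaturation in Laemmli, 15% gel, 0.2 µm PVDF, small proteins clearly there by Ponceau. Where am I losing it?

Probably at the heating step, if routine means boiling. Hydrophobic thylakoid proteins can aggregate and never enter the resolving gel, yet still show up by dot blot and mass spec. Even small, globular membrane-associated proteins sometimes vanish on boiling, and pure recombinant may survive heat that the protein in your prep doesn't.

1. Split the prep in Laemmli with fresh DTT and protease inhibitors, and compare 30 minutes at room temperature, 10 minutes at 50 °C, and boiling. Run the mutant alongside, since unheated proteins can migrate anomalously. Blot with the stacking gel attached to catch signal in the wells. If it still sticks, include 6 M urea in sample and gel, without boiling.

2. If that fails, suspect poor elution, which Ponceau of other proteins won't reveal. Wet-transfer with 0.02% SDS and 10% methanol, adding a backing membrane.

Also spike recombinant into one unheated thylakoid lane. If that signal vanishes, lipids or comigrating proteins are interfering, so load less or extract with cold 80% acetone.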